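Anyone assembling a bacterial genome would assume that deep sequencing reveals every gene. Yet at extreme GC content, assemblies founded on short reads can omit whole gene clusters. Library bias or collapsed repeats may be responsible.

Transfer RNA genes also vanish from draft genomes built from short, unpaired reads. Many lie in repeats longer than a read, which break the assembly and drop out however much is sequenced. In both cases, the procedure consistently disfavours certain sequences, which then look absent.

**Worked case**

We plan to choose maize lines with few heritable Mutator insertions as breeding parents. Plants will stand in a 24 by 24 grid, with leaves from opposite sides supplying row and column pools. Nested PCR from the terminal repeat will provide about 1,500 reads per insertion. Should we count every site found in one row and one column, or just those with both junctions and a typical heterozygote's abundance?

The second option treats poor recovery as evidence of absence. When unlike sequences pass through one selective step, some are always shortchanged, and more data reproduce the shortage. Here PCR takes the place of assembly, and weak junctions correspond to the missing genes. Discarding them would make lines look cleaner than they are.

Take the first option. Recovery varies enormously among junctions, probably because their repeats and flanks amplify and align differently, and roughly a quarter of sites may show only one end. Unlike a lost gene cluster, however, such an insertion usually leaves usable evidence, and it gives similar counts in different pools.

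Shift reverse-read starts eight bases left to allow for the nine-base duplication, sum both ends, and normalize to the mean pool total. Set a low floor from background in unrelated pools. Count every site exceeding it in exactly one row and one column, and genotype sites shared by several rows and columns before ranking the lines.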